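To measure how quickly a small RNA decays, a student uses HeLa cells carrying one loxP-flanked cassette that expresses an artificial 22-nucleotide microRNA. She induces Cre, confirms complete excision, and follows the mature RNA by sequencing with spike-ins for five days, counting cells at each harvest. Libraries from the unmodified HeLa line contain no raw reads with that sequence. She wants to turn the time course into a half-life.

Abundance reflects production minus decay and dilution. Production can outlast excision when another locus supplies the same RNA, as proposed for microRNAs matching ribosomal repeats missing from older assemblies. Evidence for that is mixed, so check each case against its own controls. Here, unmodified cells lack the sequence, making the cassette its only source.

Once precursors clear, production is zero and abundance per cell follows R(t) = R(0)exp(−kt). Fit k as usual, subtract the growth rate g obtained from cell counts, and report the half-life as ln(2)/(k−g).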